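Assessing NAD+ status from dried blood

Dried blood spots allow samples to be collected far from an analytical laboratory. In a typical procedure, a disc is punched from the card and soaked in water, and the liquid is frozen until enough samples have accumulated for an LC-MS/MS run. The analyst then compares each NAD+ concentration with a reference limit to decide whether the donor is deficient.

Such a result is not a minimum estimate. NAD+ decreases on the card, yet may increase about 1.5-fold to nearly threefold in water eluates kept for a couple of months at −20 °C. A high reading therefore cannot exclude deficiency. Surviving enzymes are the likely, though unproven, cause.

To prevent the increase, collect on guanidinium-coated cards or add two volumes of acetonitrile to the eluate before freezing. Verify that stored aliquots give 85–115% of their initial values. Affected eluates cannot be repaired, so replace them using new blood or spots with validated storage.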